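Four-fifths of a green tea extract may be something other than its named antioxidants. That remainder, possibly including added acid, can make the water in margarine far more acidic than the antioxidants alone would lead anyone to predict.

Much smaller remainders also matter. Fucosidase, used to detect fucose in sugar chains, can make fucose-free chains appear to contain it, probably because a contaminating enzyme removes a different sugar. Both products do more than their names imply.

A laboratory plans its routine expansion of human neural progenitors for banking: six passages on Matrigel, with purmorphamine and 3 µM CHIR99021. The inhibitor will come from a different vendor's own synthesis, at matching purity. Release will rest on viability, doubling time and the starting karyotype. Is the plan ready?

A new manufacturer means a new unspecified remainder, which may have activity of its own. Here it would accompany the inhibitor, and would arrive after the only chromosome check, so an abnormal bank could be released as normal.

One step should be added. In rat embryonic stem cells, nominally equivalent CHIR99021 from elsewhere can roughly double aneuploidy within three passages while growth and survival appear unchanged. This is not established for human progenitors, but warrants a comparison. Hold back the stock, divide one karyotyped vial between both products for at least three passages, and examine about 55 metaphases each. Proceed only if the confidence interval excludes an unacceptable fall in euploidy.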